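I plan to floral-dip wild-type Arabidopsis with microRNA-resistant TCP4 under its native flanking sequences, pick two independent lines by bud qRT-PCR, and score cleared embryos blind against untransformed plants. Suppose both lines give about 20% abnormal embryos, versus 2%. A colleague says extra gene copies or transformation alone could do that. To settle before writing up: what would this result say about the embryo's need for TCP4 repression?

I'll start with what floral dip relies on. It suits Arabidopsis and transgenes that let the transformed embryo survive to become a fertile plant. A construct that harms embryos only partly meets that condition, so the strongest lines may never be recovered. That would make 20% an understatement of the possible effect, but it would not create the defects.

Could transformation alone do it? Floral dip involves no tissue culture, and most lines make normal embryos. An insertion disrupting an essential gene could give about 25% defective embryos on selfing, which is close to the figure here. However, such insertions occur in roughly a few percent of lines at most, so hitting one in both independent lines is unlikely. Insertion-associated translocations are more common, but mainly abort pollen and ovules instead of producing malformed embryos.

Extra copies deserve more thought, especially since choosing lines by bud expression may favour strong or multicopy insertions. To explain the result, they would have to raise abnormalities tenfold even with the miR319 site intact. Native flanking sequences should keep transcription largely in its usual places, and miR319 would still act on the additional transcripts. A modest dosage increase should therefore be much milder than escape from repression, which lets TCP4 accumulate in cells that normally clear it. Dosage could add to the severity, but I doubt it is the main cause. Comparison with untransformed plants cannot formally separate the two, whereas the same construct with an intact site, at comparable copy number, would.

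I would read 20% versus 2% in both lines as good support for normal embryo development requiring miR319 to restrain TCP4. Your colleague's alternatives are possible but less likely. Write that miR319-resistant TCP4 disrupts embryogenesis with incomplete penetrance, supporting a need for repression, and note that a dosage contribution has not been directly tested.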